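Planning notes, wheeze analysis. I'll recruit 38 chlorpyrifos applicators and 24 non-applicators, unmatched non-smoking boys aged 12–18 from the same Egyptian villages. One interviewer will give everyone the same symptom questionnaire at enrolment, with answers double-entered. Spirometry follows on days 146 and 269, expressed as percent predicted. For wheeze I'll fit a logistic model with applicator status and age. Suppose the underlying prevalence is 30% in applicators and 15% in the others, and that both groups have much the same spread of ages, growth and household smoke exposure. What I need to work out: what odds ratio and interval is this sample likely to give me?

I'll start with the expected counts. Thirty percent of 38 gives 11.4 applicators with wheeze and 26.6 without, while 15% of 24 gives 3.6 non-applicators with wheeze and 20.4 without. The underlying odds ratio is (0.30/0.70)/(0.15/0.85), or 2.43. The standard error of its logarithm is the square root of 1/11.4 + 1/26.6 + 1/3.6 + 1/20.4, about 0.67, so the 95% limits lie a factor of roughly 3.7 either side.

Could leaving out height and weight distort that? Body size would have to differ appreciably between groups at a given age and also predict wheeze strongly. I'm supposing similar growth, age and household smoke exposure, so only chance imbalance remains, and its effect should be small beside that interval. With about 15 cases, extra covariates would mostly add instability. Percent predicted already accounts for height in the spirometry, which doesn't enter this model anyway.

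The few wheezing non-applicators matter more, since they supply about 60% of the variance. With 11 wheezing applicators, finding two, four or six in the comparison group would give odds ratios of about 4.5, 2.0 or 1.2. There is also a roughly 2% chance of finding none, which would break the ordinary fit. Firth's method with profile likelihood limits would handle that and reduce small-sample bias, but wouldn't make the estimate precise.

So I should expect an odds ratio of around 2.4, with a 95% interval of roughly 0.65 to 9, perhaps slightly wider after adjusting for age. The point estimate could easily land anywhere from about 1.2 to 5. Power is only about one in four, so the interval will most likely include 1 even though the association is real, and I shouldn't read that as evidence of no effect.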